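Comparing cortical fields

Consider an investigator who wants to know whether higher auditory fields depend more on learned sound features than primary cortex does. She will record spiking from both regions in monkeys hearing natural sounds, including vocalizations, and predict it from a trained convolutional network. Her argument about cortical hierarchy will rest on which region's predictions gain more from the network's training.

Each regional gain depends on the control subtracted. Shuffled trained weights underperform newly initialized ones, particularly on vocalizations, in a cochleagram-input ResNet50 predicting squirrel monkey spiking. Generality beyond that case is unproven. Where the penalty occurs, it enlarges the apparent gains, and it cannot be assumed to cancel between regions.

The investigator should therefore build the same architecture with default initialization, free of trained weights, biases and normalization statistics. With preprocessing and readout methods matched, she should compare regions on trained minus initialized accuracy and report a strong spectrogram baseline for each.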